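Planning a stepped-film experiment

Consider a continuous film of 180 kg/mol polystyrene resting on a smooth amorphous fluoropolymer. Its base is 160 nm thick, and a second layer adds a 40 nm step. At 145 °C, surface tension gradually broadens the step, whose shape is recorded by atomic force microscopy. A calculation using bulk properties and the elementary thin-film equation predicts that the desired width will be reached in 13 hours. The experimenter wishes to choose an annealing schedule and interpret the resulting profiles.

The elementary equation neglects slip, which carries most of the flow in this film. Slow levelling produces far less slip than dewetting, probably because some chains remain adsorbed. Nevertheless, above roughly 100 kg/mol the slip length b plateaus near 300–350 nm. Its scale is the monomer size a multiplied by the number of monomers between entanglements, Ne. Only short chains have slip lengths of tens of nanometres.

First, estimate b from 1/b = 1/b_ideal + 1/b*, where b_ideal = aN[1 + (N/Ne)²] and b* = aNe/n. Take a = 0.3 nm, Ne = 517 and n = 0.45 adsorbed chains per chain cross-section. Do not substitute another Ne, because n depends on this choice. At 104 g/mol per monomer, the chain has N ≈ 1730 monomers, giving b_ideal ≈ 6300 nm, b* ≈ 345 nm and b ≈ 330 nm.

Second, calculate the shallow-step speed-up, F ≈ 1 + 3b/h₀. The base plus half the step gives h₀ = 180 nm, so F ≈ 6.5. The anneal should therefore last about two hours. A no-slip fit would understate viscosity by the same factor while still looking convincing.

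Third, heat an identical film on bare silicon alongside the sample. Fit it with b = 0 to determine v, the ratio of surface tension to viscosity. With v and the thicknesses fixed, adjust b alone until the numerical solution of ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³] matches the fluoropolymer profile.

Finally, verify that successive profiles superimpose against x/t^(1/4) and that another thickness yields the same b. Because the equation formally requires b much smaller than h, an intermediate-slip treatment may raise b by up to about 30%. Persistent failure to superimpose suggests trying a strong-slip model.

These constants cover this material pair at 8–373 kg/mol, 120–160 °C and shear rates around 10⁻⁶–10⁻⁵ s⁻¹. Other surfaces need separate calibration, and the plateau is expected to fail when the pressure gradient times the fourth power of the radius of gyration approaches the thermal energy kT.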